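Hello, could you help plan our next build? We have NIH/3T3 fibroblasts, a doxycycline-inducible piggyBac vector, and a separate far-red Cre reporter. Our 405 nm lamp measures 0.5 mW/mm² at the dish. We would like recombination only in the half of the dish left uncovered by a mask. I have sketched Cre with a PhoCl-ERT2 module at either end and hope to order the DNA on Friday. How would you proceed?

Change the sketch before ordering. Cre caged at either end can show good photoconversion yet give no recombination once stably integrated and induced. That warning rests on narrow evidence, so let your reporter be the judge.

1. Order Cre-PhoCl-ERT2-linker-ERT2, with a glycine-serine linker about seven residues long. Include Cre's complete N-terminus and attach nothing to it. The paired ERT2 domains leak less than one, and a single break detaches them together.
2. Make the stable pool and sort low and high expressers by induced green fluorescence. Only then add the reporter, so sorting cannot trip it.
3. Keep induction weak and short to curb the remaining leak. Begin with 2, 5 and 10 nM doxycycline for 24 hours, then wash.
4. Start illumination straight away, since the protein lasts only about a day. Deliver three 30-second pulses, spaced four hours apart.
5. Score untreated, light-only, doxycycline-only and doubly treated dishes on day five or six. Subtract the untreated fraction, and take the best light-to-dark ratio with adequate yield into your masking experiment.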